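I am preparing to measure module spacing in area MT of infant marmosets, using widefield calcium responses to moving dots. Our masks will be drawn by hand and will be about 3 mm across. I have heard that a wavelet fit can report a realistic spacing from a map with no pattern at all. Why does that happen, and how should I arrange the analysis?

The likeliest explanation is that the wavelet fits the mask itself, although it may instead favor the longest wavelengths on offer. The effect is clear even though its cause is unsettled. With hand-drawn masks from grating-evoked interneuron imaging in young, anesthetized ferrets, a flat map returns about 0.9 mm, against real spacings near 0.8 mm. That warrants checking your marmoset analysis, and the same control works under either explanation.

Begin with the maps. Keep the passband wide, such as 0.05–3.2 mm, because tight filtering can manufacture a repeat. Look for recurring patches, then graph correlation against separation. A nearly straight decline points to widespread correlation, whereas modules bend the curve markedly.

Next, lay out a grid of seeds and fit Morlet wavelets to each seed's map. Start from k = 7, 24 orientations and 0.5–1 mm in 0.005 mm increments, adjusting the range to bracket the spacing you anticipate. Take each marmoset's mean best wavelength.

Then comes the decisive part. Replace everything inside that animal's mask with a constant correlation and fit again, changing nothing else. Check that mean subtraction does not wipe out this input. If it does, first try a smooth, nonperiodic falloff with noise matched to your data.

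Test real against flat-map wavelengths, paired by animal, and present both with a confidence interval for the difference. Where the result is questionable, place those masks over plainly modular maps. If the spacing holds, the masks can reveal comparably strong modules.

Agreement with the flat map would not rule modules out. They could share its wavelength, be obscured by broad activation or show up in spontaneous activity. For an independent view, use two-photon imaging, where strong correlations in pairs both under 100 µm and 300–400 µm apart indicate broad coactivation.

Publish an MT spacing only if patches visibly repeat and the fit separates from its control. Failing that, describe the spacing as undetermined.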